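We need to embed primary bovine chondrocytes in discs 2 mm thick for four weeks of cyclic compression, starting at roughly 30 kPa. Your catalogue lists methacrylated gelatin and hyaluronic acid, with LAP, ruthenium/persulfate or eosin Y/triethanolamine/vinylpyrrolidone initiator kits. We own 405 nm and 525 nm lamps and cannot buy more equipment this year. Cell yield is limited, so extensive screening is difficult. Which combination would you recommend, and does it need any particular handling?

I would use methacrylated gelatin with a little methacrylated hyaluronic acid, cured with LAP at 405 nm. Gelatin provides attachment, while hyaluronic acid adds stiffness, slows degradation and helps preserve the chondrocyte phenotype. LAP absorbs weakly at this wavelength, so 2 mm discs cure evenly.

Start with 10% gelatin, 1% hyaluronic acid and 0.1% LAP (all w/v). Dissolve the hyaluronic acid overnight, combine at 37 °C away from light, and add 10 to 20 million cells/mL, preferably unpassaged. Cast under a coverslip to exclude oxygen and give parallel faces, then cure for about 60 to 90 seconds at 10 mW/cm². Discs 5 mm across need only 40 µL each.

Stiffness varies by batch, so first test cell-free discs at three exposures after overnight swelling at 37 °C. Adjust the gelatin concentration if none is near 30 kPa, then confirm with a few cell-laden discs. Keep the mould temperature and the wait before curing consistent, since gelatin that cools and sets first can give stiffer discs.

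Preculture for about a week with ascorbate, then begin at 10% strain and 1 Hz for an hour daily, keeping unloaded controls. Remeasure thickness weekly so the strain stays correct.

Ruthenium/persulfate also works at 405 nm and is my fallback if you must cure uncovered, as it tolerates oxygen better. Eosin Y suits your 525 nm lamp, but balancing its three components would cost more cells.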